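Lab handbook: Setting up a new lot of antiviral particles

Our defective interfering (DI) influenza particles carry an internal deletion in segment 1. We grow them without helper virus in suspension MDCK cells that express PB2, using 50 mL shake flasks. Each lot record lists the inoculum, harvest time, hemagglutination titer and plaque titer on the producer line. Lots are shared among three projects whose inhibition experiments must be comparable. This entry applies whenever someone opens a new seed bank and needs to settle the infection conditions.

1. **Run flasks at multiplicities of 0.1, 0.01, 0.001 and 0.0001.** Our cells make PB2, so particles can grow without the DI segment. At very low multiplicity they mostly infect alone and probably accumulate, with little co-infection to restore it. A lot can then have ordinary titers and be over tenfold less suppressive.

2. **Harvest each flask at its own plaque titer peak.** Activity decays afterwards, so a shared harvest time would penalize the faster cultures.

3. **Assay released particles for DI RNA and segments 5 and 8 by RT-qPCR.** Use a primer spanning the deletion junction to make the DI measurement specific. The other two segments are essential and serve as references.

4. **Record DI copies ÷ [(segment 5 copies + segment 8 copies) ÷ 2].** A falling ratio with agreeing references suggests segment loss. Replicate both qPCR and plaque assays, since either can vary by up to about half.

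5. **Screen all eight segments by RT-PCR.** This reveals new deletions, although a clean gel cannot establish that every particle contains DI RNA.

6. **Test interference in ordinary MDCK cells, including a challenge multiplicity of 0.01.** This is the deciding test. A heavy challenge, such as 10, can make unequal lots look equivalent. Include a challenge-only control and count released virus by plaques on cells without PB2, because hemagglutination also detects defective progeny.

7. **Adopt the condition that suppresses best, supported by both DI RNA and plaque titer.** RNA alone is insufficient, since the highest inoculum can yield plentiful RNA with lower activity. Repeat the procedure after any change of seed or scale.

Begin with 0.01 if you must choose provisionally, but 0.001 may serve equally well. The evidence is narrow and segment loss is inferred, so confirm your choice with independent lots. MDCK assays with trypsin also largely miss interferon-mediated protection, which may matter in animals.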